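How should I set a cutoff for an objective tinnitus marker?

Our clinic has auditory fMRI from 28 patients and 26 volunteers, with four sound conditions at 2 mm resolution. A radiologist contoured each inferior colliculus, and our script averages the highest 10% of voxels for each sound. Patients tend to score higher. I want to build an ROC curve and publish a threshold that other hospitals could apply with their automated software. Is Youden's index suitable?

Youden's index can pick a cutoff, but first find out whether the separation survives a different contour. Higher tinnitus responses measured your way can vanish in the very same images under a template and fixed voxels, which is what another hospital's software might use. The contour looks like the main factor. Because it can move patients further than volunteers, simply shifting the threshold may not help.

1. Make an atlas-based mask alongside the individual contours, redrawing those if the radiologist knew the diagnoses. Record which analysis is primary before rerunning anything.
2. Inside both, take the top 10% once by each sound's t-statistic and once by an F-test of all sounds against baseline. Use the F-selected set for any sound contrasts or connectivity features, so that they concern the same tissue.
3. Include a whole-mask mean, or choose voxels from independent runs, to guard against selection bias.
4. Express every score as 100 × mean condition coefficient / mean baseline signal from the same voxels.
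5. Keep the subjects and model identical, and list both group means and their difference with its confidence interval for each version. Switch contour while holding selection still, then do the reverse.
6. Subtract everyone's atlas score from their radiologist score, and compare these values between groups. This tests whether the method treats the groups differently, which a p-value crossing 0.05 cannot tell you.
7. Where results diverge, compare mask size, registration and temporal signal-to-noise by group, and see whether the chosen voxels sit within the colliculus.

At your resolution, a template colliculus has roughly 30 voxels, leaving about three in the score. A generous contour might capture vessels or wider activation, while a template might miss a misaligned peak. The evidence is slim, and neither is known to be more accurate.

If the gap keeps its sign and rough size, derive the cutoff and validate it in new people with the identical pipeline. If not, report that the marker depends on the method. Even a stable marker could be detecting reduced sound tolerance.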